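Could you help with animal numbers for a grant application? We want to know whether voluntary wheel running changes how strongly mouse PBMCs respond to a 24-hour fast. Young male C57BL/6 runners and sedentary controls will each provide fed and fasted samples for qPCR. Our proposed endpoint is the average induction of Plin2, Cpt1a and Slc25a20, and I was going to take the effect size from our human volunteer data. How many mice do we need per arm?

Replace the endpoint before calculating numbers. Those PPARα targets climb in human PBMCs, but a 24-hour mouse fast reduces Plin2 without clearly raising Cpt1a or Slc25a20. You would be powering the experiment for an induction that is unlikely to occur.

1. Define the response as repression of Srebf1, Insig1 and Scd1, the SREBP-1 pathway genes that follow insulin downward.
2. Pilot both arms. The panel is thinly supported and has not behaved alike in every lab, so check that each gene falls in your sedentary mice. Use well-fed baselines at matched clock times, and verify fasting through weight, glucose, insulin and ketones.
3. Calculate ΔCt as target minus mean reference Ct. Score each mouse by averaging fasted minus fed ΔCt over the three genes. Positive scores mean repression.
4. Take the score's standard deviation, s, from the pilot, and choose the smallest worthwhile difference between arms, d, in cycles. For 80% power at two-sided 5% significance, allow roughly 16s²/d² mice per arm.

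Compare fed expression too, because a lower baseline in runners could itself shrink their decrease.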